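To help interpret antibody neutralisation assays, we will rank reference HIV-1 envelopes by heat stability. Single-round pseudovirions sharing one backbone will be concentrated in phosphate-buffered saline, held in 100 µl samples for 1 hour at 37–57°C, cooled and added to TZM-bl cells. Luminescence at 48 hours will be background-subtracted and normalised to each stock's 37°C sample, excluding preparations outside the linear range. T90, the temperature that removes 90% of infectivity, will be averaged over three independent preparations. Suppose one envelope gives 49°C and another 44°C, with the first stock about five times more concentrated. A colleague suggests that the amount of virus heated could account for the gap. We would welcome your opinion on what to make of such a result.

If this ranking turned out to be wrong despite clean controls, I would look first at the heating step, since normalising to 37°C cannot reveal something that protects one stock only at higher temperatures. Your colleague's suggestion would need such an effect. Heat inactivation acts on particles essentially independently, so five times as much virus gives five times as many survivors and the same surviving fraction. Virions are far too dilute to alter how 100 µl warms, and staying within the linear range deals with saturation that could hide early losses.

The less visible possibility is that the stronger stock also carries more serum protein or vesicles, which might protect it or reduce losses to the tube wall. However, five degrees is a large shift for a process this steeply dependent on temperature. As a rough estimate, it corresponds to an inactivation rate differing by tenfold or more at a given temperature. A fivefold difference in residual material, with both stocks in the same saline, is unlikely to do that, and temperature-independent tube losses would cancel on normalisation.

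The other thing your controls cannot see is heat damage to the core or its enzymes, because luciferase reports on the whole particle. That may contribute towards the top of your range. With a shared backbone, though, it would impose a common ceiling and compress the gap. It could make 49°C an underestimate for the first envelope, but would not explain why the second fails at 44°C.

I would therefore read the result as a real difference, with the first envelope more heat-stable in function by about 5°C under these conditions. Virus amount is an unlikely explanation. If your colleague wants a direct check, dilute the first stock fivefold in the same buffer before heating, and I would expect its T90 to stay close to 49°C.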